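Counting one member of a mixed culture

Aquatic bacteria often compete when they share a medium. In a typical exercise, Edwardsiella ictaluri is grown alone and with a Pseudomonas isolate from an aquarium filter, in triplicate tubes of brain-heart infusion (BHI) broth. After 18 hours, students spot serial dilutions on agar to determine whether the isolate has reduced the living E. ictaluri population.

Good growth in broth does not guarantee countable growth on agar. Plain BHI plates can yield patches of E. ictaluri, probably because only crowded cells overcome traces of peroxide. A catalase-positive neighbour such as Pseudomonas may also improve recovery from mixed tubes, disguising inhibition.

To obtain isolated colonies, prepare all counting plates with 100 U/mL bovine liver catalase, added fresh and filter-sterilized to molten agar at 45–50 °C. Spot both treatments on one batch and incubate at 30 °C until counts are steady, rechecking at 48 hours. Multiply the average number of separate colonies per spot by the dilution factor, then divide by the spot volume in millilitres to give CFU/mL.

Plate each species alone to learn its appearance. Where selection proves necessary, combine it with catalase and assess recovery against nonselective catalase plates, as plain BHI may be a faulty standard.

This advice derives from one strain. A preliminary series with and without enzyme will show whether the class strain behaves similarly.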